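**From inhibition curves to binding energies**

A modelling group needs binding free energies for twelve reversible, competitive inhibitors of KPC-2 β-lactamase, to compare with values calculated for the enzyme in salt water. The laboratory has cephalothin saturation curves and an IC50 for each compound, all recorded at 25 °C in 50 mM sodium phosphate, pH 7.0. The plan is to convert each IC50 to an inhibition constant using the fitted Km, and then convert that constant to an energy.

The conversion assumes that only substrate and inhibitor compete for the enzyme. Here there is a third competitor, because phosphate inhibits KPC-2 with a Ki near 7 mM. The fitted Km is really Km × (1 + [phosphate]/7 mM), and the calculated inhibition constants inherit the same factor, even though Km came from the same buffer. At 50 mM, the predicted factor is about eight, which makes binding look roughly 5 kJ/mol too weak. Since the actual bias depends on conditions, remeasure instead of dividing by eight.

1. Dissolve 1.19 g HEPES free acid, 4.38 g NaCl and 50 mg BSA, adjust to pH 7.0 with NaOH at 25 °C, and make up to 500 mL. This gives 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA. Stronger HEPES also raises Km.
2. Keep phosphate introduced with stocks below about 0.5 mM.
3. Test the buffer by recording replicate saturation curves at several concentrations from 10 to 100 mM, all at one pH. Salt affects rates, so equalize ionic strength with NaCl, using I = ½Σcz², where c and z are the concentration and charge of each ion, including counterions.
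4. Fit the curves together to v = Vmax[S]/(Km(1 + [B]/Ki) + [S]), where [B] is buffer concentration and Ki is the buffer's inhibition constant. Compare this with mixed inhibition by an extra-sum-of-squares F-test.
5. Examine each curve separately. A rising Km with a steady kcat signals competition, and the working buffer concentration should lie well below its Ki.
6. Remeasure Km and all twelve IC50 values in the chosen buffer.
7. Provided the compounds are not tight binders, calculate K = IC50/(1 + [S]/Km) and ΔG° = RT ln(K/1 M).

Give the modellers the buffer composition along with the energies.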